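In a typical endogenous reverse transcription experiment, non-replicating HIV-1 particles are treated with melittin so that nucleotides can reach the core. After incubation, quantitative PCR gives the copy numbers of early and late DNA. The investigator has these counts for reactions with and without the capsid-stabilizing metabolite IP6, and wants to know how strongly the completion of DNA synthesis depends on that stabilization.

Late DNA requires both nucleotide access and a core that lasts long enough. As a simple model, write the yield at melittin dose m as L = N × A(m) × S(m, IP6). Here N is particle input, A is the accessible fraction, and S is the chance that an accessible core finishes.

Dividing paired reactions cancels N and A:

R(m) = L(with IP6) / L(without IP6) = S(m, with) / S(m, without).

The dose remains in the answer. If leftover membrane protects cores, both S terms can be high, so R may approach one despite abundant DNA. Yield alone therefore cannot identify a suitable dose.

Instead, measure R at 1, 2.5, 5, 10 and 20 µg/mL melittin, using 40 µM IP6. Choose a dose on its high plateau with strong supplemented yield, taking 10 µg/mL as the first candidate. A denominator at the no-dNTP background makes R a lower bound.

At 50 nM capsid protein, expect understated dependence below roughly 2.5 µg/mL. That boundary has limited support and the membrane explanation is unproven, so titrate your own preparation.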